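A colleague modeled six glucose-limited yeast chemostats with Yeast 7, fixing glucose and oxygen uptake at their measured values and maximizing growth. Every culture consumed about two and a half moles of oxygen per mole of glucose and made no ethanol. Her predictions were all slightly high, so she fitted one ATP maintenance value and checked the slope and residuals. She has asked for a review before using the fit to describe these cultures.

Her adjustment is reasonable. Yeast 7 overpredicts through a loop involving the aspartate transporter r_1117 when glucose uptake is high relative to oxygen uptake. In that regime, the reaction should be blocked and remaining loops traced before maintenance is touched. Her oxygen consumption and lack of ethanol show that every culture was fully respiring, where the block makes little difference. With glucose as the only limiting nutrient, fitting maintenance is the ordinary remedy for a small, general excess. She can use the fit for these cultures as planned.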